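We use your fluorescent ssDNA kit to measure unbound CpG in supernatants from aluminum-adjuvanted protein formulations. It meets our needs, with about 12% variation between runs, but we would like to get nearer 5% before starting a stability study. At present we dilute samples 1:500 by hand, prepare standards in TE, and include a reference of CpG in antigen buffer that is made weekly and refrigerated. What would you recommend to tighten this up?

I would change the 1:500 dilution first, since small manual transfers are the likeliest source of variation. In order of priority:

- Dilute in two steps, such as 20 µL into 480 µL of TE, then 50 µL into 950 µL. Use calibrated pipettes and low-binding tubes, and prepare independent duplicates.
- Replace the weekly reference with one large batch of single-use aliquots at −80 °C, enough for the whole study. This removes preparation and storage differences.
- Make standards from frozen aliquots of your own CpG lot. TE is fine if a spike into diluted CpG-free supernatant recovers 90 to 110%. Otherwise, match the matrix.
- Prepare fresh working dye, and fix the incubation time, temperature and reader gain. Reserve one kit lot and keep samples near the middle of the curve.
- Standardize the spin and sample well above the pellet, because stray gel carries bound CpG.

To locate the variation quickly, compare six independent dilutions of one supernatant with six wells of a single dilution, on three days. Extra scatter among dilutions implicates that step, while whole-plate shifts suggest standards or reading conditions.

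If you remain above 5%, dilute by weight and average two independent runs per time point. Freeze spare separated supernatant too, so you can compare time points on one plate.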